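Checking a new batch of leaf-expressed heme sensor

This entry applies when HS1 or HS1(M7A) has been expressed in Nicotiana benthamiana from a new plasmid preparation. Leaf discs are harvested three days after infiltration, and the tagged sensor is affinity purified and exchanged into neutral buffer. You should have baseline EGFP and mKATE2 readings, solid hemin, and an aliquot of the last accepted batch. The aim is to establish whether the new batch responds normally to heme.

Use an ordinary hemin titration. Hemin is a doubtful control when it must enter intact leaf tissue, where it can produce no response, probably because of weak uptake. That setting calls for 5-aminolevulinic acid and gabaculine to alter heme synthesis. Here the protein is purified, so hemin meets it directly, and there is no pathway for those compounds to act on.

1. Dissolve hemin freshly in DMSO and shield it from light. It aggregates in water, so old aqueous dilutions give unreliable doses.
2. Dilute the new and accepted batches to the same protein concentration. The accepted batch will reveal any fault in the reagents or instrument.
3. Prepare a series from zero hemin to a several-fold molar excess over sensor. Keep DMSO constant so that solvent effects cannot mimic binding.
4. Make a protein-free blank for each dose, so that you can subtract background from both channels.
5. Incubate in the dark until readings stabilize, then measure with fixed settings. Reading too early can understate binding.
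6. Divide corrected EGFP by corrected mKATE2, then normalize to the zero-hemin sample. The red channel compensates for differences in protein amount.
7. Plot the ratio against dose. Bound heme quenches EGFP, so the curve should descend and level off. Extend the series if it is still falling, but remember that concentrated hemin absorbs light and can distort both channels.
8. Accept the batch if it resembles a reference of the same variant. If only the new batch is flat, investigate damaged protein or heme already bound to it. If both are flat, remake the hemin and check the settings.

Passing establishes function in solution. Findings in living leaves vary from lab to lab, so verify the response there separately before any imaging project.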